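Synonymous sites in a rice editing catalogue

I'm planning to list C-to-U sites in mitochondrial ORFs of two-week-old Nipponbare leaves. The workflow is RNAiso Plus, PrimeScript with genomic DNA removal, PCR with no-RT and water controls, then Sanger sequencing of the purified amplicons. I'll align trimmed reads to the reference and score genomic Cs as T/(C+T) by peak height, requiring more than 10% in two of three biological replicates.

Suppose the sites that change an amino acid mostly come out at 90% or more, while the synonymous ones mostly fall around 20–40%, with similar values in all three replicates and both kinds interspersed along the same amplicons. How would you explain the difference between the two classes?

The first question is whether the method could manufacture the weaker signals. Sanger background and unequal dye incorporation can add or distort a T peak, but background in clean, trimmed traces is roughly a few percent. Peak-height bias could shift an estimate by perhaps ten points, whereas the gap here is at least fifty. Polymerase errors and heat-induced deamination are rare at any one position and would not reproduce across three samples. Sequence-dependent artefacts can reproduce, but they have no way of recognising whether a change is synonymous. Only calls close to the 10% threshold are seriously exposed.

A second possibility is dilution by unedited template, whether residual mitochondrial DNA, nuclear copies of mitochondrial genes or immature RNA. The no-RT controls address DNA, and the interspersed sites provide a stronger check. Wholly unedited molecules would lower every site on an amplicon together. With neighbouring sites at 90% or more, they can make up only about a tenth of the product, far from the 60–80% required. The same molecules must often be edited at one site and unedited at the next.

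The difference is therefore best read as real, site-specific editing efficiency shaped by selection. Nonsynonymous edits in plant mitochondria usually restore conserved amino acids, so incomplete editing yields defective proteins, and efficient recognition by PPR editing factors is maintained. Synonymous edits leave the protein unchanged and face little pressure to reach completion. Many are probably incidental products of weaker binding by factors serving other sites, or of activity beside a principal target. The machinery recognises the nearby RNA sequence, with the coding consequence acting through evolution. Both classes belong in the catalogue as planned, with the synonymous sites listed as partially edited and peak-height percentages treated as approximate.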